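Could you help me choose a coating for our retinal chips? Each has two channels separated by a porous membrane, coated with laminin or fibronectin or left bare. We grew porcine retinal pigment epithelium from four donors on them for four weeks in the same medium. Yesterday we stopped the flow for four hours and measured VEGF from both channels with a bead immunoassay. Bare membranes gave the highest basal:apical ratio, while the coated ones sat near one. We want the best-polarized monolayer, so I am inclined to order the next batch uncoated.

Your readings arise from secretion minus whatever is bound or cleared before sampling. A coating beneath the cells may trap basal VEGF, and four hours may miss slow apical clearance. Neither mechanism is established, but polarized cells on coatings can give flat or reversed ratios, so hold the order and measure where bestrophin-1 (BEST1), a basolateral membrane protein, sits.

Fix the membranes in 4% paraformaldehyde for 30 minutes. Stain BEST1 and nuclei in 10 µm frozen cross-sections and image at about 63×. If the membranes cannot be removed, use confocal side views, after verifying that they resolve both surfaces through the pigment.

For each surface, divide summed fluorescence by signal area. Divide the basolateral value by the apical value. An index above one indicates correct polarity.

Rank the surfaces by mean index across donors. If the gaps fall within donor variation, choose by resistance, epithelial morphology and culture success. Keep VEGF as supporting evidence, collected over about 24 hours and corrected for channel volumes. Even then, it should not overrule localization.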